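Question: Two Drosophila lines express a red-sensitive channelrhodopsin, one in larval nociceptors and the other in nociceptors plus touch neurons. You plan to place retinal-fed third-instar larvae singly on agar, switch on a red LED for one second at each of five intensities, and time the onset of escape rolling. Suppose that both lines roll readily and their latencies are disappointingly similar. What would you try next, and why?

Model answer: The five conditions have one thing in common, which is an instantaneous rise. A sudden input can drive different sets of neurons into similar synchronous bursts, and may thereby obscure differences in how their signals are combined. Raising the intensity further would leave that possibility unexamined.

Mouse paw withdrawal gives grounds for suspicion. Lines expressing opsin in nociceptors or in all sensory neurons differ more clearly under gradual light than under pulses, although the mechanism is unconfirmed. The larvae might likewise be wrongly judged equivalent. Their circuitry is different, however, so the mouse result cannot tell us whether they will separate, or which line would be slower.

I would next vary the light's time course. I would pilot a linear ramp, starting with 15 s and adjusting the peak until the faster line rolls early enough to leave room for late responses. Each larva would get the same ramp about seven times, counterbalanced with square pulses, with rests between and a check for drift across trials. Opsin-negative larvae would receive the whole ramp, and failures to roll would be kept as censored observations. Taking the larva as the unit, I would compare both median latency and within-larva coefficient of variation.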